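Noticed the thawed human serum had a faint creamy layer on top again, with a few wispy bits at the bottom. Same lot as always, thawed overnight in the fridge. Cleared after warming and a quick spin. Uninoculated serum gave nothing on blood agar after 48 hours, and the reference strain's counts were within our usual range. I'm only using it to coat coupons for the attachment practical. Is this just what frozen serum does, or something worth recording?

Yes, this is just what frozen serum does, and it's fine to use for your coupons. The creamy layer is lipid and lipoprotein that floats up in the cold, and the wisps are most likely fibrin or other proteins that precipitate during freezing and thawing. It cleared with warming and a spin, nothing grew on blood agar, and your reference strain behaved normally, so there's nothing to chase.

One line in the prep notes is enough, mainly so the next person doesn't throw it away. Something like "Lipid layer and slight precipitate after thawing, usual for this lot; cleared with warming and spinning; no growth at 48 hours; reference counts in range" would do, with the date and lot number.

For even coating, keep thawing it in the fridge, then warm it briefly to 37 °C and invert gently. Spin at about 2,000 g for five to ten minutes if there are wisps, and pool the cleared serum so that the whole class gets the same material. Single-session aliquots help too, because repeated thawing increases the precipitate.

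I'd only look again if it developed cloudiness that persisted after warming and spinning, grew something, or shifted your reference counts.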